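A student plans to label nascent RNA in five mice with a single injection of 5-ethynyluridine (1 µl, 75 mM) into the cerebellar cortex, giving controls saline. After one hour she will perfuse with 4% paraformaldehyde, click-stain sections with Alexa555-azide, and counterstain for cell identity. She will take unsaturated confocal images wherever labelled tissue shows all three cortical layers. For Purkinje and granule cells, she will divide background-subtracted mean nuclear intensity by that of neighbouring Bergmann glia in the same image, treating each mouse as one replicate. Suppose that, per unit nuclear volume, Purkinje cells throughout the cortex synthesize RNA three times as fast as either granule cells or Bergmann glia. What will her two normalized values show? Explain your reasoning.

The first thing I would consider is the EU gradient, since brightness will fall away from the injection. Neighbouring nuclei, however, are tens of micrometres apart, while a microlitre spreads over roughly a millimetre, so they see similar concentrations and dividing by local Bergmann glia cancels most of the variation. Position would still matter if incorporation saturated much earlier in one cell type, but erasing the Purkinje advantage would take a threefold divergence across most of her fields. Nothing here suggests that, and extra scatter at the faint edges is more likely. Plotting each ratio against glial brightness would reveal any drift.

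Cell types could also differ in EU uptake, phosphorylation or dilution by their own UTP. That could shift the exact figures, so she should call them relative EU incorporation, but neurons and glia both salvage uridine, and there is no particular reason to expect this to overturn the pattern.

Mean intensity in a thin confocal section approximates label per unit volume, so the larger Purkinje nucleus needs no further correction. She should find a Purkinje to Bergmann ratio of about 3 and a granule to Bergmann ratio of about 1, fairly consistent among mice despite differences in absolute brightness.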